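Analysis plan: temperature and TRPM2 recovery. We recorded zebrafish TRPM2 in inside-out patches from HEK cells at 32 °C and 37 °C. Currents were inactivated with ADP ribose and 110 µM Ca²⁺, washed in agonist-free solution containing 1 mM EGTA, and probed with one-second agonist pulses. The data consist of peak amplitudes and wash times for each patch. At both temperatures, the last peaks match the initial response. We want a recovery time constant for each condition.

The final peaks regain their starting size in EGTA, so this wash is adequate. Trouble arises when inactivated channels hold Ca²⁺ so tightly that the roughly 1 nM left by EGTA prevents recovery. Human TRPM2 appears to do this, and needs picomolar Ca²⁺, obtained with CDTA, to recover even partly. Our channels show no such trapped pool.

We will therefore analyze the existing recordings as usual. We will normalize peaks to the initial response, fit an exponential against cumulative wash time excluding pulses, and report the time constant and plateau at each temperature.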